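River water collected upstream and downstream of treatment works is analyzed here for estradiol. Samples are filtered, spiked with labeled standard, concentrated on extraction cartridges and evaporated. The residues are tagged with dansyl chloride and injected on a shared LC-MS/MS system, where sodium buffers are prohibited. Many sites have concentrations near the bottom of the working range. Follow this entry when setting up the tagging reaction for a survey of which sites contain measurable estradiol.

A rushed setup using DMAP could report sites as unquantifiable when they were within reach. Expect DMAP to give about two thirds as much derivative as carbonate buffer, raising the quantification limit by nearly half at unchanged noise. With pyridine-3-sulfonyl chloride, the limit can more than double. The labeled standard keeps larger results accurate but cannot rescue faint peaks.

1. Add dansyl chloride and quinuclidine free base in acetonitrile to each residue. This is the decisive step, because quinuclidine can match carbonate without inorganic salts. Its greater basicity may help deprotonate the phenol, but the cause is unsettled.
2. Allow enough base to neutralize the HCl produced. Any reagent supplied as a hydrochloride brings its own acid and needs a further equivalent.
3. Heat initially for 15 minutes at 60 °C. Vary time and base concentration in replicate spiked river extracts, and work on the signal plateau, where small handling differences matter least.
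4. Prepare a carbonate-buffered reference containing the same amount of estradiol, and put both preparations through identical desalting. A plateau does not demonstrate good yield, and experience with quinuclidine is still limited.
5. Compute relative yield as 100 × (derivative area with quinuclidine)/(derivative area with carbonate), with a target near 100%. Take absolute areas, because analyte and labeled standard fall together. Measure unreacted estradiol if completeness matters, since both reactions could be incomplete.
6. Inject a reaction blank while infusing ready-made dansyl estradiol after the column. A drop where the derivative elutes indicates suppression, which could otherwise be mistaken for poor conversion.
7. Switch the early flow to waste to keep base out of the source, and determine the quantification limit in river extract, since clean standards can flatter it.
8. Repeat the benchmark for any other estrogen, base or tag. The ranking depends on the reaction, and DMAP does work with the activated aryl fluoride MPDNP-F.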